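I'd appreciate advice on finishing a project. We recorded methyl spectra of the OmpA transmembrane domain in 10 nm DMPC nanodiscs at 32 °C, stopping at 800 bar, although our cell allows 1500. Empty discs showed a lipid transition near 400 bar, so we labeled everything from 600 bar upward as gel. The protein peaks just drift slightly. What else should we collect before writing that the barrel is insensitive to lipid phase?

Your transition was measured in discs that had no OmpA in them. Even a small barrel can hold off gelation by about 600–650 bar, as if the lipid melted 10 °C lower. Your sample's midpoint may therefore lie near 1050 bar, leaving every spectrum you have mostly fluid.

Rerun at 27 °C. Taking P ≈ 60(T − 25) + 625 bar gives roughly 750 bar, halfway through your cell's range. That offset is only a first guess for OmpA, so step both loaded and empty discs through the range by 100 bar, allowing 15 minutes before each proton spectrum. Relabel your phases from the sigmoidal fall in the loaded discs' acyl-chain signal. A gentle decline is insufficient. The inflection should rise with temperature and be absent in a low-melting unsaturated analog.

Then compare methyl spectra across that transition, watching for broadened lipid-facing groups and second peaks from interior ones. Whatever you find, describe it as the response to gelation of the outer lipids, since simulations suggest that the two shells closest to the barrel remain fluid-like.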